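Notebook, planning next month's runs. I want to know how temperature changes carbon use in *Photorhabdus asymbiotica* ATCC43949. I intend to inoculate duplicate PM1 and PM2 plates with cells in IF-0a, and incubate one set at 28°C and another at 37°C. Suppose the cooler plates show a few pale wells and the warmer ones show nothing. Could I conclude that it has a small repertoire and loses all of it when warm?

I couldn't conclude either thing. This organism respires poorly in IF-0a, so both sets could hide usable substrates. Whether the fluid inhibits it or leaves it short of something, I need a working baseline before interpreting temperature.

I'll copy the whole modified M9 recipe: 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄, 0.1 mM CaCl₂, pH 6.8, and 1× Dye A. Carbon plates also need a supplement, probably for nitrogen, so I'll pilot Casamino Acids from 0.05% w/v. At 37°C I must add 1× RPMI vitamins too.

First I'll run both fluids at 28°C with the same dye, cell density, Casamino Acids and 20 mM mannose, alongside blanks without mannose. That tells me whether the base itself matters.

In the full recipe I expect many positives at 28°C and far fewer at 37°C, even with vitamins. A sparse warm plate therefore needn't mean a failed run. I'll make the temperature comparison in supplemented M9.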